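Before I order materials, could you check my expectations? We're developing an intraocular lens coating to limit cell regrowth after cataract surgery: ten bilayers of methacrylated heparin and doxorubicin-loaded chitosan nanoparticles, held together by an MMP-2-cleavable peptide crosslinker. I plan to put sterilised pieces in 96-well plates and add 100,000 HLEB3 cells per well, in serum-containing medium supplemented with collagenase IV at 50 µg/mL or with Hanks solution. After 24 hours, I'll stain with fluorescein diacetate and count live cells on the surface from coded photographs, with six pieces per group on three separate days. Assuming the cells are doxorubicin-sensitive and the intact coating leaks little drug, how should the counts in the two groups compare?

If this experiment misled you, the likeliest route would be collagenase lowering counts without any help from doxorubicin, which the Hanks group could not reveal. Direct detachment seems unlikely, though. Your 50 µg/mL is roughly 10 to 40 times below usual tissue-dissociation concentrations. Serum also restrains contaminating proteases and supplies fibronectin and vitronectin, which are poor collagenase substrates. Cleaving the coating could loosen some cells, but its electrostatically associated heparin and chitosan are unlikely to lift off wholesale.

Your seeding density, roughly 300,000 cells per cm², exceeds a monolayer and could hide slight killing as surplus cells fill gaps. However, those cells share the same small volume of released drug, so this should narrow the difference without reversing it.

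You should expect clearly fewer fluorescein-positive cells with collagenase, because cleavage of the crosslinker releases doxorubicin-loaded particles directly beneath them. The Hanks group should retain many more live cells. The size of the drop depends on drug loading, and killing may be incomplete at 24 hours. I would go ahead and order, including some drug-free coating to test with and without enzyme so you can quantify the drug's share of the effect.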